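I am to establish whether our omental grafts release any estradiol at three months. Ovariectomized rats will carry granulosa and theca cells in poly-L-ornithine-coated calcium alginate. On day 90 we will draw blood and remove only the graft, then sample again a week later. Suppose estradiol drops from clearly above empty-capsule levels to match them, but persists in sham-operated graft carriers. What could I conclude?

An ovarian remnant is the obvious objection, but it would keep secreting after the graft came out.

More interesting is that one late reading represents months in the body, during which an implant can weaken unnoticed. These capsules can lose some estradiol output from day 40-60 despite steady progesterone and viable cells, perhaps through calcification. Not every lab sees a loss, so a claim of constant output needs checking weekly through day 90.

My question, though, is whether any secretion remains. An earlier decline could shrink the drop on removal, but could not create it. I would keep the design and conclude that the grafts were still supplying estradiol on day 90.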